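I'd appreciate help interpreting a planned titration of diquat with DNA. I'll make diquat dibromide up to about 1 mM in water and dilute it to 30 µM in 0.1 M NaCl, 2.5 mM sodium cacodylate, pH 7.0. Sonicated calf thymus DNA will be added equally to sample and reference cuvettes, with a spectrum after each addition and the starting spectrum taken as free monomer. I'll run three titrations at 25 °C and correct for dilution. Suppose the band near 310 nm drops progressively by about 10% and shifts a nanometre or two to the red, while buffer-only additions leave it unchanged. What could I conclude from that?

The reading depends on the starting spectrum really being free monomer, since changes in dye stacking can also alter a band. Diquat is a small, very soluble dication whose molecules repel each other, so self-association at 30 µM should be negligible. DNA absorbs little at 310 nm and is matched in the reference, while your correction and buffer additions account for dilution.

The progressive hypochromism and slight red shift therefore reflect a changed environment around the chromophore. You could conclude that diquat binds DNA under these conditions, although changes of this size do not distinguish intercalation from groove or surface binding.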